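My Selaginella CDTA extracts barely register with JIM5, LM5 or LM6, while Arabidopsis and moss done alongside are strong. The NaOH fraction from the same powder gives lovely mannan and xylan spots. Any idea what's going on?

My best bet is that the missing pectin is in your NaOH fraction. Unlike Arabidopsis and moss, Selaginella releases its homogalacturonan, galactan and arabinan mainly in alkali, perhaps because they are held differently in the wall. The controls show that detection works, and the NaOH spots argue against a failed wall prep.

Probe your existing, neutralised NaOH fraction with JIM5, LM5 and LM6. Alkali removes the methyl esters that favour JIM5 binding, but JIM5 can still detect homogalacturonan extracted with 4 M NaOH. Add LM19, which binds the unesterified form, in case JIM5 misses some. A strong signal means CDTA left pectin behind, but says nothing about native esterification.

If that fraction is weak too, consider these explanations:

- The homogalacturonan may be highly esterified, although this explains only JIM5. Try JIM7 on the CDTA extract, or treat a spotted membrane with 0.1 M sodium carbonate for an hour and use LM19.
- The extract may interfere with binding, or its pectin may wash off. Spike Arabidopsis extract into it and compare with the same amount in CDTA alone. If the signal drops, dialyse. If poor retention is the issue, ELISA may work better.

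Neither the NaOH reprobe nor the spike needs new material. Next time, probe both fractions for pectin, mill young shoot tips separately, as mature stems may yield less, and consider a 50 mM sodium carbonate extraction between CDTA and NaOH.

If everything stays weak, assay uronic acids in the fractions and residue, and immunolabel sections, before calling the walls pectin-poor. An epitope confined to a few cell types is easily diluted out in whole-shoot powder.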